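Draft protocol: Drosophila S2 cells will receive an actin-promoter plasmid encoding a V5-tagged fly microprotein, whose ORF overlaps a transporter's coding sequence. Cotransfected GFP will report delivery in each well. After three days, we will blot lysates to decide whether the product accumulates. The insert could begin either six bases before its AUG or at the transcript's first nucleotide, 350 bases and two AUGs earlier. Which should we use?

Comments: Poor transfection won't be mistaken for poor expression, because the GFP will expose it.

The first option, however, assumes that a start signal is fully portable once its nearest bases are included. Distant sequence can also govern recognition, and is lost in the move. Dropping most of these 350 bases could therefore make a stable product seem unable to accumulate.

In human cells, an internal ORF cloned so tightly can be scanned past and go undetected, whereas its native leader can restore expression despite adding AUGs. The cause is unknown and the evidence covers one gene, so in flies this is only a suspicion. Prefer the longer insert, and check it:

1. Build both, plus a long version with the two upstream AUGs mutated, keeping the 3′ ends identical.
2. Transfect them as DNA. A leader's benefit can fade with mRNA and invert in extracts.
3. Measure protein and transcript. More protein from similar mRNA levels would suggest that the leader helps.
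4. Mutate the microprotein's AUG in the best construct, which should abolish the band.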